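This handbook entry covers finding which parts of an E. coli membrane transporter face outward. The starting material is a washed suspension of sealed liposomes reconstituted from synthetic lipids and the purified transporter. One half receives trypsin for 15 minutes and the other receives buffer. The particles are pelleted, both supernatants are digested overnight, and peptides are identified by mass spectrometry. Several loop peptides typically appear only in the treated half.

Such peptides arise when trypsin cuts loops it can reach. With live, flagellated bacteria, soluble exported proteins can also appear only after treatment, because protease can change their release or recovery. These liposomes contain one anchored protein and export nothing, so the usual reading holds.

1. Confirm that the liposomes stayed sealed, because leaks expose inner loops.
2. Subtract the buffer control, because it captures carryover.
3. Assign the remaining peptides as accessible from outside, because cleavage freed them.
4. Leave undetected loops unassigned, because exposed folds can resist trypsin.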